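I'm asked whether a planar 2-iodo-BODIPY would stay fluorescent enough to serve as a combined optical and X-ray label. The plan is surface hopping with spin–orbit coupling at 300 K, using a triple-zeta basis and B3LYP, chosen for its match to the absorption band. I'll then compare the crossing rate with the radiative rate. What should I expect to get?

The method is being chosen on the states I can see, then used for a process that may run through others. Agreement for one kind of state says little about a different kind. Even a distant state matters if it couples strongly, and because mixing goes roughly as (coupling/gap)², halving its distance quadruples its share.

Here the visible state and its neighbouring triplets are ππ*, coupled by only a few cm⁻¹. Their strong partners, at hundreds of cm⁻¹ or more, are iodine lone-pair nπ* states about 2 eV above S1. So any error that lowers those should exaggerate the mixing. I suspect I'd get crossing that is too fast, and might discard a usable label, though the effect on crossing times hasn't been measured.

B3LYP makes exactly that error: it fits the bright singlets best, yet puts these charge-transfer states over 1 eV too low. Before predicting brightness, I'll compute about ten singlets and ten triplets with ADC(2), adding roots until the nπ* and C–I σ* states appear. I'll match states by orbital character and keep only functionals that place them reasonably, trying M06-2X and Tamm–Dancoff BHLYP first. The strongly coupled high states then go into the trajectories too.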